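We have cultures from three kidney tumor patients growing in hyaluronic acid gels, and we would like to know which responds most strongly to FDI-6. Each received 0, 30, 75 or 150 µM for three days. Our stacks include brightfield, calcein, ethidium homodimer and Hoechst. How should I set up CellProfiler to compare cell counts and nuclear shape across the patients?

Make calcein bodies your primary objects. The usual arrangement, growing cells outward from nuclei, omits any cell whose Hoechst signal has disappeared. FDI-6 can cause this without much ethidium labeling, so a culture that loses staining could look like the one that loses most cells.

Turn off roundness filtering to retain thin, protruding cells. Add ethidium-positive cells without duplication, flag brightfield-only bodies, and record inseparable clusters as colonies with their own counts and sizes.

Next, detect DNA independently, setting thresholds from background and vehicle cells at similar depths. Inspect treated images before setting a minimum size. Relate the pieces to their parent bodies, keeping parents with no children.

For each gel, report total cells, the fragmented fraction, and f = cells without detectable nuclei / all cells. Compare patients on all three. Nuclear shape covers only 1 − f of the cells, so always plot f beside it.

How much this varies between patients is uncertain. Check every condition against blinded body counts, expect f near zero in vehicle, and confirm missing nuclei with lamin staining in fixed gels.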